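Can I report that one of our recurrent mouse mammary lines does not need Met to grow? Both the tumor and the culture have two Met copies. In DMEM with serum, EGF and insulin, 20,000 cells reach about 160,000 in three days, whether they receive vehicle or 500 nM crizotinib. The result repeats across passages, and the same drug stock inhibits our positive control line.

Dismissing this as a culture artifact would throw away a sound negative result. False resistance can arise when Met-amplified cells still depend on hepatocyte growth factor (HGF), which serum, EGF and insulin may fail to replace. Such cells hardly divide, so an inhibitor seems inactive. That situation calls for HGF from the day of isolation and drug testing in its presence and absence.

Your vehicle wells, however, completed log2(160,000/20,000) = 3 doublings. There was ample growth for crizotinib to block. The tumor also had normal copy number, so nothing suggests that an amplified population disappeared during derivation.

Go ahead with the ordinary analysis. Plot doublings for vehicle and drug with the variation between repeats, show the positive control, and report that proliferation in this medium is insensitive to 500 nM crizotinib, consistent with Met independence. You have no reason to rederive the line.

How often amplified cells need HGF remains unsettled, with mixed results between labs, so test that directly if a later tumor shows amplification.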